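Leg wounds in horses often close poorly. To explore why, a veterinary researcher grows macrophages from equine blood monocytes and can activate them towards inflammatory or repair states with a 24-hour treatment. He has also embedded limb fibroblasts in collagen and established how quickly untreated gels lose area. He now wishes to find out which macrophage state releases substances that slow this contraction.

**Question 1. The natural first attempt is to wash off the activators and condition new medium. Why might that disappoint?**

Inflammatory macrophages can release most of their distinctive cytokines during activation. Washing takes these away, so both states may yield similar contraction. Using the unwashed medium alone is also ambiguous, because activators can act on fibroblasts.

**Question 2. How can he keep the early signal without the activators?**

He profiles the activation-day medium from at least three preparations with assays validated for horses, covering TNF-α, IL-1β, IL-18, IL-6, IL-12, IL-8, MCP-1 and TGF-β. He then supplements fresh medium with the average measured amounts to imitate each state. Before comparing these imitations, he verifies that returning the activators to them recreates the contraction seen with activation-day medium, at identical serum levels.

**Question 3. What remains uncertain?**

The timing is drawn from limited work on a human cell line. He should therefore profile medium collected after washing too, which may suffice if the distinctive cytokines persist. His imitations also cannot reveal the effects of lipids, vesicles or proteins he never measured.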